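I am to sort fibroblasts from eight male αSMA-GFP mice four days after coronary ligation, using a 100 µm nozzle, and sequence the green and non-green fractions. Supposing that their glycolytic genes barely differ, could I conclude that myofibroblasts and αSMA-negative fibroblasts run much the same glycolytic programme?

I'd be trusting a tool to reach every member of a class. Any that it misses get counted on the wrong side, shrinking the contrast. Fly geneticists meet this when the repressor GAL80 leaves supposedly silenced neurons expressing a transgene, probably because they make too little repressor.

My escapers would be myofibroblasts without GFP, and they could make a real metabolic difference look like none.

For this line, day 4 is bad. Nearly 90% of green cells contain αSMA, but about 80% of αSMA-positive cells are dark, probably from reporter lag. So I couldn't draw that conclusion. Day 10 gives over 90% agreement both ways, but different biology. I'll fix the cells, stain αSMA with RNase inhibitors present, and sort on antibody, keeping green cells out of the negatives. First I'll pilot RNA quality.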